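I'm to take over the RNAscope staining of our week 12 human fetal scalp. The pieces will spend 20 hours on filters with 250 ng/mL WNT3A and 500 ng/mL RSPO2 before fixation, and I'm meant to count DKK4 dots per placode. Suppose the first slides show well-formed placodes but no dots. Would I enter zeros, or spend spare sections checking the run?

I would check the run. A DKK4 blank is the expected result in uncultured human fetal skin, but these pieces will have had WNT3A and RSPO2, and week 12 scalp stains clearly after that treatment. Empty slides would therefore point to a fault somewhere in the procedure. I'll use a housekeeping probe to test RNA quality and detection, review fixation and protease treatment, and check the DKK4 probe's species and the ligand stocks. Then I'll correct whatever failed and repeat before entering any counts.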